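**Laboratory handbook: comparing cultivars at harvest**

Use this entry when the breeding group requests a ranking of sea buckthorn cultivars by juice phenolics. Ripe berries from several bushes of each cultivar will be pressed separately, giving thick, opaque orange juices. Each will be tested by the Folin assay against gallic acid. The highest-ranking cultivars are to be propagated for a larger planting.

The opacity of these juices is the detail to notice, because it forces a choice about when to remove solids. Sea buckthorn extract cleared before the Folin reaction reads roughly a fifth to a third below extract filtered afterwards. The reduction is not uniform across samples, so closely matched cultivars could change places.

1. **Strain each juice through 400 mesh cloth.** This removes coarse fragments consistently.
2. **Sonicate 1 mL with 4 mL of absolute ethanol for 30 min.** This extracts phenolics in about 80% ethanol, but does not prevent the drop caused by early clearing.
3. **Resuspend the extract and complete the Folin reaction while it is still cloudy.** This step matters most. Centrifuging beforehand at 10,000 rpm is no escape, as it reads a little below even nylon filtration.
4. **Filter the developed mixture through 0.22 μm Nylon 66 and read at 760 nm.** Particles must go at this point because they scatter light.
5. **Filter standards and reagent blanks in the same manner.** The calibration then shares any effect of the membrane on the colour.
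6. **Subtract a sample blank without Folin reagent for each juice.** Cultivars differ in their own pigmentation.
7. **Test any proposal to clarify first on split extracts.** Choose thin and pulpy juices, including the earliest and latest harvested. Spin one portion at 4000 rpm for 10 min and filter through the same membrane type before reacting, and take the other through steps 3 and 4. Run triplicates, and treat the orders as interchangeable only if the corrected values agree. If workload forces early clearing despite a gap, apply it to every cultivar and call the result a ranking of clarified extracts.
8. **State the order on the report.** The higher readings have yet to be validated as true phenolic contents.

For routine selection, send the breeders the ranking from extracts reacted first and filtered last.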